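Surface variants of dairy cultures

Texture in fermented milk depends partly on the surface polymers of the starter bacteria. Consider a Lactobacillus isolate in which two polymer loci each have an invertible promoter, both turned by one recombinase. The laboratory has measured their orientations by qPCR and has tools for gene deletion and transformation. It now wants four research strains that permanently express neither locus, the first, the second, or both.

Deleting the recombinase makes orientations permanent, but the mutants largely reflect whatever dominated the culture. If independent promoters are 2% and 10% ON, only one cell in 500 has both ON. Unless the qPCR shows balanced switches, plan to restore inversion temporarily in one mutant. A plasmid-borne recombinase can remove the original bias and bring rare types within reach.

1. Confirm one markerless deletion mutant. Its starting orientations do not matter.
2. Place the intact recombinase gene behind a promoter active in the host, on a replicating plasmid that can be cured. Do not use an integrating vector.
3. Transform the mutant and grow it with antibiotic.
4. Assay orientations beside the untransformed mutant and the wild type. Continue only when both forms of each switch are plentiful. Otherwise, add passages or alter expression.
5. Transfer several separate cultures repeatedly in antibiotic-free broth. Plate them and patch for sensitive colonies, making further transfers if few appear.
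6. Genotype both promoters in those colonies. A 95% chance of recovering a type at frequency p requires n = ln(0.05)/ln(1 − p) clones, or 29 when p is 0.1. Estimate p from the first batch.
7. Restreak several independent isolates of each type. Show by PCR that plasmid and recombinase are absent and that each switch keeps one orientation through subculture.
8. Sequence the switches, because the number of inverted repeats can vary and may affect transcription.
9. Quantify both transcripts in all four types, since one locus may influence the other. Look for settling before relying on optical density.

This approach rests on a single Bacteroides recombinase, and why the bias disappears is unproven. Step 4 is therefore the test of whether it transfers to a starter organism, and curing time must be found locally. Use allelic exchange if the plasmid persists or a type never emerges. Continued inversion after verified curing suggests that another recombinase recognizes the sites.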